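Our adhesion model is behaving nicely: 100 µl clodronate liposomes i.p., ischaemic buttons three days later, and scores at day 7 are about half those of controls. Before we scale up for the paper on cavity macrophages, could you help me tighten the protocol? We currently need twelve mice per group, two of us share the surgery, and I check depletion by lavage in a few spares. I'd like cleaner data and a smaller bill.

I'd start with the surgery, since operator differences are probably your largest avoidable noise. Fix button number, size, spacing and suture (for example, four 5 mm buttons, 1 cm apart, tied with 4-0 silk), and standardise time open and warming. Give each surgeon equal numbers from each group every session, mix treatments within cages, and have two blinded people score each button from photographs. Analyse one mean per mouse, with surgeon and session as blocks.

Before scaling up, check what else you are depleting. Intraperitoneal clodronate also reaches liver, splenic and omental macrophages and can affect monocytes, so halved scores don't yet implicate cavity macrophages specifically. Take blood, liver, spleen and omentum from your lavage spares on the day of surgery, staining tissues for F4/80, plus TIM4 in liver, where TIM4-negative replacements can make counts look normal. Pilot 12.5, 25 and 100 µl of 5 mg/ml stock, each made up to 250 µl with PBS, against PBS liposomes, three mice each. Count lavage neutrophils too, since depletion can cause inflammation. The lowest dose can clear the cavity with little inflammation, but still expect to lose most Kupffer cells within a day.

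To implicate cavity macrophages, test whether transferring 100,000 to 200,000 resident cells restores adhesions, allowing about eight days after clodronate so they survive and delaying surgery in all groups to match. Use congenic donors and check where they settle, since some can enter the depleted omentum.

For savings, recalculate group size from your blocked variance. Eight or nine mice give 80% power if the difference is 1.5 standard deviations. Once the dose is validated, use spares only for new liposome lots.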